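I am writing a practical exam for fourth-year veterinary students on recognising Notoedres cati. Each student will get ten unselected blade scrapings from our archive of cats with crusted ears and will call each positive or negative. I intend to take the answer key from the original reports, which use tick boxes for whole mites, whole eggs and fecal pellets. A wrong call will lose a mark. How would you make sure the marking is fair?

The natural first move is to confirm that each positive slide still shows a good mite. Your greater risk lies among the negatives. In people, roughly a third of scrapings with scabies material contain pieces of mite or eggshell and nothing intact, and boxes like yours miss them unless pellets are also there. The proportion in cats need not match, but even one such slide would penalise a student for correctly spotting a leg.

Write definitions first. Mite fragments include mouthparts, legs and body pieces, and shell fragments include joined halves, single halves, slivers and scraps. Then have a colleague who has not seen the reports list every feature on consecutive archive slides, negatives included, until 30 to 50 reported positives are covered. Check any fragments independently yourself, and leave disputed scraps out of the exam.

If you both find no fragments in the negatives, use the original key. If you agree on some, key those slides as positive for mite material, teach the definitions beforehand, and give fragments their own boxes on the answer sheet.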